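Dear colleague,

Swap glucose for galactose, and liver cancer cells can succumb to oligonucleotide drugs that they previously tolerated fairly well. Galactose makes them depend on mitochondria, so it probably exposes damage that they could otherwise live with.

Grey mould offers something similar. Mutants with weakened antioxidant defences look nearly normal on detached tomato leaves, yet do badly on other plants, possibly because those attack more fiercely. Either way, easy conditions conceal a dependence.

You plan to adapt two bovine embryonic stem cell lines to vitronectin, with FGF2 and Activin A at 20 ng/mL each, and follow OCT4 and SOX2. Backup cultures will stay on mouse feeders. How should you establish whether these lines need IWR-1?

Your new culture removes a source of signals, and with it perhaps the reason for an inhibitor. Vitronectin resembles the glucose medium or tomato leaf, while WNT, probably made by feeders, supplies the hardship. Simply omitting IWR-1 could persuade you to drop it everywhere and cost you the backups.

The cells need it on feeders, yet can retain both markers without it on vitronectin, provided WNT isn't activated. Laboratories disagree here, so see for yourself. Grow each line with and without 2.5 µM IWR-1, and duplicate that pair with 3 µM CHIR99021 to activate WNT. After four to five passages, only the activator without inhibitor should lose the markers. Withdraw IWR-1 from a spare feeder culture as your positive control, and keep it in the backups.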